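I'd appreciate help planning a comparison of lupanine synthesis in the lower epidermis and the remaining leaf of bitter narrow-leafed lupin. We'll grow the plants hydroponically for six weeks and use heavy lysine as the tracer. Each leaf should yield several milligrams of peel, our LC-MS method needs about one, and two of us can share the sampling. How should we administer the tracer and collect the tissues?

People usually fret about getting enough epidermis, but your expected yield comfortably covers the assay.

What needs deciding is when to dissect, since you want to attribute a process lasting hours to one layer of an organ. A layer that spends those hours detached may no longer behave as it did in place, and its losses can be mistaken for a lack of synthesis.

Narrow-leafed lupin epidermis is badly affected. Six hours in medium removes nearly all its alkaloids, and the explanation isn't known. Bathing peels in tracer could thus put a major producer at the bottom of your comparison.

Deliver the tracer through the petioles of whole detached leaves, at 5 mM in water, and feed control leaves ordinary lysine. Take three or more leaves at each of 0, 6, 10, 18 and 24 hours. At each harvest, one of you should peel while the other freezes the fractions.

Transport continues in a whole leaf, so pay most attention to which tissue pulls ahead first, both in labeled lupanine per unit mass and in 100 × labeled / (labeled + unlabeled). Check labeled lysine for a delivery advantage, and back up the assignment with quantitative PCR of the biosynthetic genes in fresh peels and remainders.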